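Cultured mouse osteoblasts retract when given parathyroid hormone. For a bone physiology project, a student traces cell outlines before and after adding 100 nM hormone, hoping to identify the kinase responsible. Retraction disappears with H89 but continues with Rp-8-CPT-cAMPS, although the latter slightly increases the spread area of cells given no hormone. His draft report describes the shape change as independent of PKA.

**Why might the more selective drug give the misleading answer?**

It occupies PKA's cAMP-binding sites, and the hormone increases the cAMP competing for them. Approximately, IC50 = Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the half-activating cAMP concentration. An effect seen only without hormone suggests that the drug is being swamped.

**How should he find out?**

Above all, he should try 25–33 nM hormone with the antagonist unchanged, titrating further if needed while preserving clear retraction in vehicle. Each group needs its own hormone-free baseline. Restored inhibition implicates PKA if a reporter shows activation before retraction and an inhibitor with another mechanism, such as Ht31, agrees. This approach draws mainly on one T cell line, so he should verify that PKA escapes the antagonist at 100 nM. Retraction without PKA activity would implicate other H89 targets.

**Could he skip this for a Gi-coupled agonist?**

He would have to measure cAMP first. CXCL12 signals through Gi and still rapidly boosts cAMP in CEM T cells, an effect mediated at least partly by calcium.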